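**Working with short-lived states**

A few nanolitres of manganese injected into mouse cortex can brighten the brainstem on MRI within six hours. By the next day that signal is fading, probably because removal outruns the dwindling supply, and a scan then understates the connection.

Similarly, a protein synthesis inhibitor can hold back a gene's response at one hour yet seem ineffective at two, probably through stress signalling and loss of repressors. The gene is then wrongly classed as needing no new protein. The mechanisms differ, but both effects dwindle while the experimenter waits.

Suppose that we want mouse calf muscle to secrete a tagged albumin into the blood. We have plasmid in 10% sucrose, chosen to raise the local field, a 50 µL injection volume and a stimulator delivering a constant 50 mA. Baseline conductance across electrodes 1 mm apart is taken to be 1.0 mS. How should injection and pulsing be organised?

The second operation relies on a state set up by the first, and such states need not last. Low conductance takes the place of the bright brainstem or the suppressed gene, and the pulse takes the place of the measurement. Lateness here, however, costs actual product. Conductance climbs back, probably as ions invade the spreading bolus, and the field falls with it. Poor secretion might then be blamed on the construct.

About 40% of the conductance drop disappears within a minute, and none survives five, so pulse immediately. Expect roughly 0.55 mS at that moment, which requires 50 mA / 0.55 mS, or about 90 V. Arm the stimulator with about 100 V available, inject through a needle carrying the electrodes, centre them in the bolus and fire. Confirm that current divided by voltage is below 1.0 mS.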